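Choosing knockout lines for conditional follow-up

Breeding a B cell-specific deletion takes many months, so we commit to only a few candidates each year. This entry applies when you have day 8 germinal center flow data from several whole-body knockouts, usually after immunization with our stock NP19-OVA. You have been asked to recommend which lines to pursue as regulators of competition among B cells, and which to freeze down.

The frequencies in these files arise from a contest between hapten-specific and carrier-specific cells, and hapten density sets the odds. From about 17 NP per OVA upward, NP wins so heavily that a good candidate can look inert.

1. Keep lines that were negative with dense antigen, since dominance had little room to grow. Negative chimeras do not justify dropping them either, because those test mutant against wild-type fitness.
2. Pilot conjugates of about 3 and 9 NP per OVA in wild-type animals. Batches vary, and you need opposite winners with both populations present.
3. Retest each line and its controls with both, staining for NP and OVA, because an NP stain alone hides the competitor.
4. Divide the normally dominant frequency by the subdominant frequency in every mouse, since composition can change at constant germinal center size.
5. Prioritize lines whose shift reverses with the conjugate. Favoring one specificity throughout suggests a repertoire or antigen-specific effect.
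6. Repeat before breeding, because this approach rests on one gene at one time point, and conditional deletion may reproduce only part of an effect.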